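A protein vaccine that barely stirs rare B cells after injection into mouse muscle is easily written off, especially when an mRNA vaccine succeeds there. Yet the same protein dose can work in the abdominal cavity. It possibly loses its shape after delivery into muscle.

Similarly, a mild acid treatment that frees a surface lipid from several bacterial strains can release little from another, perhaps because its attached sugars differ. In both cases, uniform treatment penalises the candidate it fits worst.

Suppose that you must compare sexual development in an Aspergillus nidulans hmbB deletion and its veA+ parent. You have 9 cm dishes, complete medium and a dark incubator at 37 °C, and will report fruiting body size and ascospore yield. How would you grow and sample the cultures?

Again, unlike candidates could end up sharing a condition that suits only one.

| Case | Shared condition | Underrated candidate | False verdict |
|---|---|---|---|
| Vaccine | Route | Protein | Inactive |
| Lipid | Acid treatment | Resistant strain | Little lipid |
| Fungus | Aeration | Mutant | Nearly sterile |

The analogies cannot supply the right setting. This mutant apparently needs intermediate oxygen restriction, since both taped and ordinary unsealed plates give tiny, nearly barren cleistothecia.

- Grow both strains on 40–45 mL of agar per dish, unsealed, with those two conditions for comparison.
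- Sample the colony perimeter separately, because the few normal-sized bodies form there.
- Crush and count at least ten at four weeks. Yield rises until six, but by then expect no viable spores.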